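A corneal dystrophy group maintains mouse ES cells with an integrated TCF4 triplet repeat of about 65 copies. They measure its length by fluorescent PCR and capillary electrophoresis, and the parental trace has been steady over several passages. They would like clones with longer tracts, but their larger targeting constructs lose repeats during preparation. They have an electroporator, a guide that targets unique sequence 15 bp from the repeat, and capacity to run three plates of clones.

**Which enzyme should they deliver?** They should electroporate wild-type Cas9 precomplexed with their guide, making one double-strand break beside the tract.

**Why not spare the flanks with a nickase?** Nicks expand the C9orf72 hexanucleotide, but have not detectably lengthened TCF4 or FXN. Behaviour at one motif does not predict another.

**What should they expect?** Only a few percent of clones will expand, so they should size all three plates against parental DNA. The evidence is sparse and reports from other labs conflict, so they should check by running nuclease and nickase side by side first.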